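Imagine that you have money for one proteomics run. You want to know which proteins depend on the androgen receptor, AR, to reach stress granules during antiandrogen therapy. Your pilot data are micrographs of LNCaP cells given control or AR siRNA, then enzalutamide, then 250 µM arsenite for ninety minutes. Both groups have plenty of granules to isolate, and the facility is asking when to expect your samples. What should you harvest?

You should harvest cells at a moment when AR matters, and your pilot misses that moment twice. Past about 100 micromolar, arsenite drives granules regardless of AR knockdown. And by about seventy-five minutes, knockdown cells catch up even under gentle stress. You could spend your whole budget comparing samples whose assembly no longer differs.

So go back to the microscope. A day in 10 micromolar enzalutamide lowers the threshold, so that around 20 micromolar arsenite, which makes no granules by itself, now does. Find your own threshold by giving control-siRNA cells 0, 10, 20, 50 and 100 micromolar for an hour, with and without drug. You want the lowest dose where drug-treated cells clearly respond and vehicle cells stay quiet. The drug alone should leave them quiet too.

Now bring in the knockdown, and fix at thirty, sixty and seventy-five minutes. Look for an early lag that closes. These numbers have a narrow basis, so repeat with another siRNA. Then harvest within that lag, remembering that having fewer granules will itself lower protein recovery.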